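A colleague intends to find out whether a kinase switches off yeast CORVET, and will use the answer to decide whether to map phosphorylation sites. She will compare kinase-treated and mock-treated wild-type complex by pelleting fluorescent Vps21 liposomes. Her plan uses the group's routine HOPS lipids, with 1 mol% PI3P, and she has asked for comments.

Those lipids could leave both samples near background, hiding any inhibition. Yeast CORVET, unlike HOPS, needs high PI3P and a suitable background to tether efficiently.

She should use 10 mol% PI3P in the full mixture: dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, soy PI at 18, ergosterol at 8, and dipalmitoyl CDP-diacylglycerol and fluorescent PE at 1 each. Raising PI3P alone may not suffice. I recommend switching lipids, confirming that mock-treated CORVET exceeds buffer-only and Vps21-free controls, and then testing the kinase.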